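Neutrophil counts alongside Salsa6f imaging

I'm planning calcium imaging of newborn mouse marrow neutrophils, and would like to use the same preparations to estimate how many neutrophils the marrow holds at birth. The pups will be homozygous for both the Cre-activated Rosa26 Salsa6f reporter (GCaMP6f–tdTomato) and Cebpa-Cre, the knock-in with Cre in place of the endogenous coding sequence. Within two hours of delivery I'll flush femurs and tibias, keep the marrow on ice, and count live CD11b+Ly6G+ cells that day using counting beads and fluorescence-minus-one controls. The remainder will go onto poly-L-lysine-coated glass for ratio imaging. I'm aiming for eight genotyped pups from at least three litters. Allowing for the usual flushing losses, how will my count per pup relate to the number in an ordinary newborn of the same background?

Let's start with what we count: cells that have matured far enough to display both CD11b and Ly6G. Could Cre or calcium buffering by GCaMP6f alter their production? A modest effect is possible, but myeloid cells generally tolerate both, so we wouldn't expect a large deficit from those alone.

Now let's draw the two Cebpa alleles. Cre replaces the coding sequence in each, so these pups make no C/EBPα. That factor is required to form granulocyte-monocyte progenitors, and without it neutrophil development stops well before Ly6G appears. Null pups also fail to store liver glycogen and have immature lungs, so they die within hours of birth. Collecting within two hours may get us live pups, but the neutrophil block is already present in the fetus.

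What would we see with no neutrophils there? We would still recover marrow cells, and some could stick to the glass and fluoresce, because the reporter only records past Cre expression. Red cells under the microscope would therefore not establish that we have neutrophils. On the cytometer, the beads would count normally while the Ly6G gate held little beyond background.

So our count will be near zero, far below an ordinary newborn's, and no correction for flushing losses will recover the normal number. We should instead use pups with one Cebpa-Cre allele, for example by crossing Cre heterozygotes to Cre-negative Salsa6f homozygotes. The reporter can stay homozygous. Cre-negative littermates then give us the reference count and show whether losing one Cebpa copy matters.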